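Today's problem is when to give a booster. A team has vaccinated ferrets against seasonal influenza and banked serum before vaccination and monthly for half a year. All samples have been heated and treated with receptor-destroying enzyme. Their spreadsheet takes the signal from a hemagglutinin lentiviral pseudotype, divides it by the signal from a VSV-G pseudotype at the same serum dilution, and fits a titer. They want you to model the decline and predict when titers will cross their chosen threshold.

Before fitting any decay curve, ask what that division assumes. It assumes that serum does nothing to VSV-G. Yet ferret serum can block VSV-G particles nonspecifically, and that activity can survive both heat and enzyme.

Follow the arithmetic. What you see is the true target infectivity divided by the fraction of the standard that survives. If the target were at 35% and half the standard were lost, you would see 70%. Late samples are especially vulnerable, because their low titers are measured in concentrated serum, where interference is most likely. Antibody could seem to wane too fast, and you would boost too early.

So first, obtain a reporter carrying RdPro, a modified RD114 envelope. That is the starting choice for ferrets. For mice either envelope will usually do, and for other species you try both.

Second, run both controls and the target against several prevaccination, peak and late sera. Use the team's own cells, backbone and treatment, and go right up to the strongest serum concentration. The evidence here is slight, so you must verify RdPro as well.

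Third, look at each virus alone. Subtract background from the serum and no-serum readings, divide the first by the second, and multiply by 100.

Fourth, choose a standard that holds near 100% without a slope, letting the no-serum replicates tell you how much wobble to allow. Set your criteria now, and revisit them if the serum source or preparation changes.

Fifth, read the pattern. When only VSV-G drops and prevaccination serum spares the target, the target measurements remain usable. When both controls drop, investigate toxicity or general inhibition. When prevaccination serum blocks the target, investigate residual inhibitors or previous infection.

Finally, calculate titers with the validated standard. If all you have is inhibited VSV-G, normalize to no-serum wells and use each animal's first bleed to judge specificity. Now you can fit the decline.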